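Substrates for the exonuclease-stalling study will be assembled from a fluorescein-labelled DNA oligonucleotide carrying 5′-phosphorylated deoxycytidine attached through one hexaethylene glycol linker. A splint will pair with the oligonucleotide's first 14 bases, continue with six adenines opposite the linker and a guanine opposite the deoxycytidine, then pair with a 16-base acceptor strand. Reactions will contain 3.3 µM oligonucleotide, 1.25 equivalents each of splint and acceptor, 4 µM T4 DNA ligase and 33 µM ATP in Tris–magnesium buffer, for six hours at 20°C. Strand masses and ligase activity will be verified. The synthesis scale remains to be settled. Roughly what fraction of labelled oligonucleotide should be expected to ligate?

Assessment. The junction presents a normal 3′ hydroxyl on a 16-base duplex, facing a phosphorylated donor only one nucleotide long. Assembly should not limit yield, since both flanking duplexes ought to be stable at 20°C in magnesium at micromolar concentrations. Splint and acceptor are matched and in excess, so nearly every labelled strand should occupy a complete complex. A complete complex is useful only if the tether can deliver its cytidine to the acceptor's end, so does the spacer fit the tether? Two stacked bases span about 19 Å, close to the usual reach of hexaethylene glycol. Six span about 29 Å, beyond even its stretched length. The surplus would have to loop out, which weakly stacking thymidines can do fairly readily and adenines resist.

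That makes a high yield unsafe to assume, but the actual figure has to come from what has been measured experimentally. With six adenines, very little product forms in six hours even with excess enzyme and low ATP, and overnight incubation still leaves most of the strand unligated. With two thymidines, conversion tends to be around nine-tenths. The evidence is confined to one model junction, and the stacking explanation is inferred.

The working forecast for the present design is roughly 1%, and very probably under 10%. I would order the two-thymidine splint and compare it with this one in a small reaction on a denaturing gel, then scale the synthesis on its measured yield.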